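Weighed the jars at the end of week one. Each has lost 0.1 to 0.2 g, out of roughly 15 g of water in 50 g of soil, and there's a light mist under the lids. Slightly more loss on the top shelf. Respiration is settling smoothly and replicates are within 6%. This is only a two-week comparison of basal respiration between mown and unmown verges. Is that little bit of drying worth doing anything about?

No, carry on. You've lost about 1% of the water, taking the soil from roughly 30% moisture to 29.6% at worst, which is too little to matter for this comparison. The mist is ordinary condensation, and your smooth curves and close replicates are what you'd hope to see.

The top shelf is probably a little warmer or draughtier, so make sure mown and unmown jars are mixed across shelves, and rotate them when you take readings.

Weigh them again at the end and note the loss in your methods. I'd only top up with deionised water if a jar lost about 5% of its water, or 0.75 g, which you won't reach at this rate.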